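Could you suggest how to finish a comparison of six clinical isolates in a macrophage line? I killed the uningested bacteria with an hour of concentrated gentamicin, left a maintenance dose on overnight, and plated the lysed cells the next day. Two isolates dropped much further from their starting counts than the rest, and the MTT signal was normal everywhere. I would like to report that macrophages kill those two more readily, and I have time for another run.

Use that run to find out whether the missing bacteria are leaving alive. Your maintenance dose kills anything that emerges, which looks just like macrophage killing. MTT can stay normal while scattered dying cells expel their contents.

1. Obtain baseline lysate counts, L0, as before.
2. Set aside wells for several harvests. Two hours ahead of each, rinse twice, plate the second rinse to check carryover, and feed with drug-free medium.
3. At harvest, plate the whole supernatant for S, then the same well's lysate for L.
4. Test every isolate for multiplication in that medium by plating macrophage-free supernatant at intervals. Turbidity can miss early divisions. If colonies increase within two hours, collect over a shorter period.
5. Order the isolates by L/L0, listing release, S/(S+L), and total recovery, (S+L)/L0, beside it.

If your two isolates release little throughout, killing is a reasonable interpretation. If they release a lot, this assay cannot support your claim. That holds even if they still come last after adding S, because everything that emerged earlier in the night is already dead.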